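A worm biologist might reasonably assume that warm detergent and proteinase K release RNA safely. Yet the RNA can emerge in pieces, with its yield undiminished, probably because the animal's nucleases stay active while its tough cuticle slowly opens.

Chemists put similar faith in the sturdy trifluoromethyl group, which can occasionally become a carboxylic acid during weeks of crystallisation from wet ethanol. In either case, preparation lasts long enough to alter the thing being prepared.

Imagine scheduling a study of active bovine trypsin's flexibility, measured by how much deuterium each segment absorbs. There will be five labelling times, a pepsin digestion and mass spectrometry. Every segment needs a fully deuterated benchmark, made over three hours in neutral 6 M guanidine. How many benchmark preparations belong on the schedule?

Guanidine, like the worm's detergent, may disable enzymes too slowly, and the benchmark, like the crystal, may no longer be the starting substance. Trypsin could cut itself, leaving some segments with nothing to be scaled against.

For trypsin this is a suspicion. However, limited evidence shows that prolyl oligopeptidase, which normally cuts only short peptides, can cleave itself even in this denaturant. Schedule two preparations. Block one with an active-site inhibitor before adding guanidine, and confirm that it is inactive. Leave the other uninhibited, since a covalent inhibitor can hide the catalytic segment. Compare both with undeuterated protein. If segments containing trypsin's targets, lysine and arginine, fade only without inhibitor, take their benchmarks from the inhibited tube.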